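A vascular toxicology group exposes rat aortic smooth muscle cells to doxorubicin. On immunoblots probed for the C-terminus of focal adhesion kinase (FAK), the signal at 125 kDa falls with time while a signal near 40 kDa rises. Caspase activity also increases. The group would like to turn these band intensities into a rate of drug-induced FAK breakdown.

Find out whether the small band can form without full-length FAK before calculating any rate from it. The reason follows from what feeds each band:

Change in FAK = FAK synthesis − cleavage − other FAK loss.

Change in small band = cleavage + direct synthesis − small-protein loss.

Cleavage lowers the first quantity and raises the second. Now set cleavage to zero. Other losses can still lower FAK, while direct synthesis raises the small band. The intensities therefore cannot determine the cleavage term, and active caspases do not show that it contributes.

Direct synthesis is plausible because an internal promoter produces FAK-related non-kinase (FRNK), which shares FAK's C-terminus and runs near 40 kDa. DNA damage induces it in some cell lines only, so test these cells as follows.

1. Locate the internal promoter in the rat locus, map the antibody epitope and choose a harvest time from the time course.
2. Block caspases with QVD-OPh and confirm inhibition. FRNK should persist.
3. Disrupt an upstream FAK exon, sparing the internal transcription unit, verify that FAK is absent and apply the drug. This is the decisive step, because removing the parent forces the cleavage term to zero.
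4. Add actinomycin D (0.2 µg/mL) or cycloheximide (5 µg/mL) with the drug. Either should suppress FRNK, but both can alter apoptosis, so this is only supporting evidence.
5. Run RT-PCR for FRNK's unique noncoding first exon, a FAK-only region and a shared region. FRNK induction predicts a rise, no change and a rise, respectively.
6. Delete the FRNK-specific noncoding region. The small band should vanish while FAK expression remains.

If the band is FRNK, report its induction and FAK's decline as separate measurements. Lysosomal degradation may explain the decline, but the evidence is only suggestive. Look for LAMP2 colocalization and protection by E64d, remembering that E64d also inhibits calpains.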